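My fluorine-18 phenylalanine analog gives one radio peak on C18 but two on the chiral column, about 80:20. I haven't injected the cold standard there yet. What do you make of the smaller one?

It's most likely the other enantiomer, since C18 can't separate the pair. That would mean about 60% ee, with the smaller peak being D if you started from L and the major product kept that configuration.

Inject the cold racemate, then the L standard, and then co-inject the racemate with your product. Both radio peaks should match the UV pair, allowing for detector delay. Don't assign them by order alone, because that depends on the column.

The possibilities, likeliest first, are:

1. The product partly racemized during labeling, as protected amino esters readily do with hot base. If yours is an N-Boc ester, especially methyl, consider N-trityl with a tert-butyl ester, which probably shields the alpha proton. Otherwise, use less carbonate or switch to bicarbonate, and lower the temperature or shorten the heating. Milder eluents may gain little, since even neutral ones displace base from a carbonate QMA.
2. The stereocenter was compromised before or after labeling. Check the precursor's ee, and replace any hydroxide deprotection with acid if the protecting groups allow.
3. It's an impurity that C18 missed, which is likely if it matches neither standard peak. Check for free fluoride by radio-TLC, since it can stick to C18, and for incomplete deprotection by extending the hydrolysis.
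4. The injection is splitting the peak. Suspect this if the co-injected standard peaks also split, and inject less, diluted in mobile phase.

If those changes don't give enough ee, collect the L peak by chiral HPLC. I'd do that before any imaging, since the enantiomers differ in uptake and clearance.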